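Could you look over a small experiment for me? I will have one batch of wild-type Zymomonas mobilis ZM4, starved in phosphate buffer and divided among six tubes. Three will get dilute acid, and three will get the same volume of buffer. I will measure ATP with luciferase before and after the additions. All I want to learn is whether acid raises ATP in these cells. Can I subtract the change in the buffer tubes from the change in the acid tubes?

Yes, that subtraction is valid.

Background correction becomes a problem in this assay when a deletion strain serves as the blank and the remainder is credited to ATP synthase. Starved ZM4 lacking F1 does not raise its ATP after acid, but it also manages only a weak fold rise on glucose, which supplies ATP without the synthase. Cells lacking FO respond to both additions. In that kind of comparison, you would give every starved strain a parallel glucose pulse and by default subtract neither mutant.

Your tubes all hold the same wild-type batch, with the same starvation history and metabolic capacity, and you are crediting no enzyme. The buffer tubes show what those very cells do through dilution, mixing and waiting, which is exactly what you want to remove. You need no mutants or glucose arm for that.

1. Starve the batch in one flask. Three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate is workable.
2. Mix well, measure the biomass and dispense equal portions into the six tubes.
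3. Take a starting sample from each tube.
4. Add acid or buffer, mixing every tube in the same way.
5. Sample at matching times, and quench and extract all samples identically.
6. Read the extracts against ATP standards at the same final assay pH, and express the results per biomass.
7. For each time, calculate the acid effect as (ATP after acid − ATP before acid) − (ATP after buffer − ATP before buffer), using the mean of each set of tubes.
8. Show the tube-to-tube variation alongside that difference.

If the difference is positive and stands clear of the variation, conclude that acid raises ATP in your starved batch.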